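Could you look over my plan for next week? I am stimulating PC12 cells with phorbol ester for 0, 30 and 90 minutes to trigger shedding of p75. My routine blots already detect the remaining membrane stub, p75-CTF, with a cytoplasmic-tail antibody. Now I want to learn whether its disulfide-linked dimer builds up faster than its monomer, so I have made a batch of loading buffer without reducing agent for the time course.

Remake that buffer with 1% β-mercaptoethanol. Reductant-free p75-CTF can streak up the lane at the expense of monomer, probably through aggregation, and the missing monomer could pass for increased dimerization. A fifth of the standard 5% clears the streak while sparing the Cys257 bond in the transmembrane segment.

1. Harvest each time point into cold lysis buffer with protease inhibitors and 10 mM iodoacetamide. Thiol blocking does not replace the low reductant.
2. Pilot one lysate at 0%, 1% and 5% in well-separated lanes, because this dose comes from one laboratory without a reported titration. Decrease it if you lose dimer, and increase it a little if streaking continues.
3. Add the chosen buffer to all time points together and heat them together, so early samples are not reduced for longer.
4. Measure the bands near 50 kDa and 25–30 kDa. Verify that the upper one collapses when fully reduced and is missing from a C257A construct expressed in p75-negative cells.
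5. Plot dimer divided by monomer as a relative change, stating your reductant concentration.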